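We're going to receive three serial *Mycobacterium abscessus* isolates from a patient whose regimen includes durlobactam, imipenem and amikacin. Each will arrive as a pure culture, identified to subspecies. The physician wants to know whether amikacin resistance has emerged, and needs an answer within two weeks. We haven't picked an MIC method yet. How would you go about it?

Contamination often inflates MICs from patient cultures, but yours will already be pure.

Looking for acquired resistance with a single test does raise the question of whether that test can show it. For durlobactam in this species, broth may not: loss of PonA1 can cause a rise of over sixteenfold on agar and hardly any in liquid. That unexplained discrepancy arises when durlobactam is the drug being measured.

You are measuring amikacin, for which broth microdilution is the established method and readily detects the usual high-level resistance from ribosomal RNA mutations. Use it as normal. Test all three isolates together in cation-adjusted Mueller-Hinton broth, with your routine quality-control strain. Incubate at 30 °C, read at three to five days once control growth is adequate, and report each MIC against the standard amikacin breakpoints.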